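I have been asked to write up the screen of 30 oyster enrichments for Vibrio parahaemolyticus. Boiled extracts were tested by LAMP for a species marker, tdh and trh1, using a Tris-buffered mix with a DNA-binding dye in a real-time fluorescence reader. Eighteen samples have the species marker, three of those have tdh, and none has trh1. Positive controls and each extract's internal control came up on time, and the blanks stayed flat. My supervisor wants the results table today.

The empty trh1 column deserves a moment's thought. Could those tubes contain product that the readout missed?

That happens when LAMP is scored with a pH indicator. The reaction has to release enough acid to shift the dye, and a slow primer set in food extract can make DNA without getting there, even though it performs well on purified template. With that chemistry, I would want each target validated in spiked oyster, and doubtful negatives retested by another readout.

These runs, however, were buffered and read by fluorescence. The dye responds to the DNA itself, so there is no pH threshold to cross. The internal controls show no sign of inhibition, the trh1 positive control shows that the primers worked, and the blanks give no hint of contamination. Opening the tubes for gels would add a carryover risk for no good reason.

I will score the curves as usual. The table will show the species in 18 of 30 samples, tdh in three, and trh1 as not detected.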